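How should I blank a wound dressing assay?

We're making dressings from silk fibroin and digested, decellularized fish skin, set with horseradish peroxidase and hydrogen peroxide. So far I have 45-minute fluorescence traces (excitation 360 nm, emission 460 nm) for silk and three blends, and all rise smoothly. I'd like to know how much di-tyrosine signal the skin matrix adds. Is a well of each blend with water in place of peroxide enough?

That blank only shows what happens without the reaction. Meniscus matrix loses background fluorescence during roughly the first ten minutes with enzyme and peroxide, especially at higher peroxide doses. Whether fish skin does so needs checking, and smooth blend curves can't tell you, because silk may swamp the loss.

The most useful addition is skin matrix by itself, at all three concentrations, with exactly the reagent doses your blends get. Read before peroxide, immediately after, and at least every five minutes. Enzyme-free matrix wells will show drift.

If nothing dips, subtract starting values as usual. Otherwise, find the time of the lowest averaged reading and subtract each matrix well's value at that time from its later readings. Report the initial fall separately.

Add this matrix curve to your baseline-subtracted silk curve, then plot each baseline-subtracted blend beside the total. A surplus could mean extra crosslinks or less background loss, so don't assign it all to bonding.

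Also test that the dressings actually set, since matrix can gain fluorescence without forming a stable gel.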